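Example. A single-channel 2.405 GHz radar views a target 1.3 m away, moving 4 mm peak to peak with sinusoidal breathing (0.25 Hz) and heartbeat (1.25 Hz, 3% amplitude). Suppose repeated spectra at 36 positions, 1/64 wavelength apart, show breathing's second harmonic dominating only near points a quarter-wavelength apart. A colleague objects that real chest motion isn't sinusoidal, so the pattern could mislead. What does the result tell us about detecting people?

The wavelength is about 125 mm, so the 2 mm breathing amplitude swings the round-trip phase by only about 0.2 radian. At most distances, the output follows the motion almost linearly, and the 0.25 Hz fundamental dominates. Every quarter-wavelength, about 31 mm, the receiver sits at a null where it responds to the square of the displacement. There the fundamental collapses, leaving a weak peak at 0.5 Hz.

Would realistic breathing change this? It adds harmonics of its own, but these are normally well below the fundamental, so they would not take over in the linear regions. Near a null, squaring such a waveform still gives a strong doubled component. The peak heights and the widths of the affected zones would shift somewhat, but the spacing is set by the wavelength, so the objection does not overturn the pattern.

A person should therefore show the correct breathing rate at most distances, but in narrow zones about 31 mm apart could be missed or appear to breathe twice as fast. A detector should check both frequencies, or use quadrature channels to cover the nulls.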